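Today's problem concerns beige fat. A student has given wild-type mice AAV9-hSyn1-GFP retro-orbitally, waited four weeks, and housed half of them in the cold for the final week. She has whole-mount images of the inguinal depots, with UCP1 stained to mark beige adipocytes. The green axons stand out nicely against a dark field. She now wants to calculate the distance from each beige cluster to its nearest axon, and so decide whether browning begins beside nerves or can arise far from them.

Before we calculate anything, ask which axons are in those pictures. Every invisible fibre can make a cluster look farther from a nerve than it is. In this depot, systemic AAV9 with hSyn1 can label just a few axons while missing both the tyrosine hydroxylase (TH) and CGRP populations. She could end up announcing browning without nerves in well-innervated tissue.

You may object that most of these nerves contain synapsin 1. They do, but a short promoter fragment in a vector need not behave like the native gene. We don't know why it fails here, and anti-GFP staining does not recover the missing fibres.

So she should stain her spare tissue for TH and CGRP. If those axons lack GFP, she must set the green distances aside and rebuild the labelling as follows.

First, switch to EF1α. It reaches both classes and lights up fewer non-neuronal cells than CAG, whose signal comes mostly from adipocytes.

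Second, inject AAV9-EF1α-GFP retro-orbitally at 1e12 vector genomes per mouse, give other mice saline to reveal autofluorescence, and wait four weeks.

Third, co-stain whole mounts for GFP, TH and CGRP. Work out the reporter-positive fraction of each class in bundles, around vessels and in the parenchyma. The evidence for these promoter rankings is qualitative and laboratories disagree, so this pilot is her test of them. If a class is absent, she reconsiders the promoter or tries another capsid, such as PHP.S.

Fourth, trace segments clear of fluorescent cells, and use the counterstains to classify them. Remember that some sensory neurons also make TH. For sensory-restricted expression, she would keep the ubiquitous promoter and use a Cre-dependent construct in Nav1.8-Cre mice, with Cre-negative controls for leak.

Only then does she calculate distances, checking them against the antibody channels. Coverage comes first, and a dark background comes second.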